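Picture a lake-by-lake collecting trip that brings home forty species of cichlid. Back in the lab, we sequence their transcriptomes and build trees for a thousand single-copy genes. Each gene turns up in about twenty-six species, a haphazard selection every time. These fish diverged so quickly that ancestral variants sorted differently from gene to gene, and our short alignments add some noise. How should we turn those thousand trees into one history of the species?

Do the subtraction first. Fourteen of forty are absent, which is 35%. Had that been around 80%, weighting might have backfired, and we would turn to Asteroid and unweighted ASTER beside ASTRAL-III. Had each gene belonged to just one clade, we would pick support-weighted ASTRID. But moderate, haphazard gaps are where the standard choice, hybrid weighted ASTRAL, does well, because it gives doubtful quartets less say. So we leave poorly supported branches in place, convert every aBayes support s to (3s − 1)/2, and run it on our thousand trees.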